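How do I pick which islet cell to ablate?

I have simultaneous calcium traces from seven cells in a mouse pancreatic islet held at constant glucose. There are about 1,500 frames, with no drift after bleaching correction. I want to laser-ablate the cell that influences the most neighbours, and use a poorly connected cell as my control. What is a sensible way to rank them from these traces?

A quick ranking from Granger causality or partial directed coherence (PDC) could have you ablating a cell whose influence is fictitious. Calcium signalling involves thresholds, and a few nonlinear links can fill a linear estimate with false connections, even among other cells. Those connections can survive phase-randomised surrogate tests.

Run PDC alongside partial mutual information on mixed embedding (PMIME). For each cell, PMIME picks past values one at a time by how much conditional mutual information they add about its future, until nothing significant remains. Allow lags spanning every plausible delay, and count each contributing neighbour as a driver.

If PDC gives a much fuller, very different graph, suspect nonlinearity and take neither your target nor your control from it. Prefer PMIME unless influence is restricted to particular oscillation frequencies, where it can fail too. Neither is dependable for coupling that is both nonlinear and frequency-specific.

The evidence is limited and labs differ, so first try both on simulated networks resembling your traces, with linear, quadratic and band-limited links. Check that they recover the hub you planted.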